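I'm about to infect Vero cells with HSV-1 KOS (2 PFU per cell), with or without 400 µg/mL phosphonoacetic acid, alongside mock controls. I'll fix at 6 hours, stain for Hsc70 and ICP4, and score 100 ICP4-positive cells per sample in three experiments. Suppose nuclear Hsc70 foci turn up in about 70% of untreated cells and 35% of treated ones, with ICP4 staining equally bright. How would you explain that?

Your dose of phosphonoacetic acid is roughly 3 mM, well above what is needed to inhibit the viral polymerase, and it should not run out in six hours. Untreated cells begin replicating viral DNA at around three hours, so by fixation many will have replication compartments and late proteins. Treated cells will still make immediate-early and early proteins, which fits the equally bright ICP4.

Could the drug suppress foci by harming the cell? It can affect host polymerases and bind divalent metals, and its acidity is modest beside roughly 25–45 mM bicarbonate. To halve focus formation, these effects would need to disturb chaperone behaviour substantially within six hours while sparing ICP4 production. That is unlikely at this standard dose. Unequal infection is also a poor explanation, because 2 PFU per cell should infect roughly 85% of cells and you score only ICP4-positive ones.

Timing deserves a little more weight. Foci are still developing at six hours, so a delay of an hour or two could produce this difference as readily as a lasting reduction.

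I would conclude that viral DNA synthesis, or something downstream such as replication compartment growth or late protein production, promotes Hsc70 focus formation but is not essential for it. Immediate-early and early events are enough in about a third of infected cells, assuming your mocks have few foci. Diffuse ICP4 without large compartments would confirm that the block worked, and an additional 8–10 hour sample would show whether treated cells catch up.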